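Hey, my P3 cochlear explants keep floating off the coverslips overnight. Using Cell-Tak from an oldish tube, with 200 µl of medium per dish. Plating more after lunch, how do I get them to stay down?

My best bet is the Cell-Tak, so use a newer tube if you can borrow one. It adsorbs when neutralized, so dilute about 10 µl into 290 µl of 0.1 M sodium bicarbonate, pH 8, and immediately put 50 µl on each clean coverslip. Leave it for at least 20 minutes, rinse twice with sterile water and air dry. Keep serum off the coating until the tissue is down, since protein blocks it.

The next suspect is medium depth. In a 10 mm well, 200 µl can lift an explant, while across a 35 mm dish it risks drying out. Plate in just enough to cover the tissue, so surface tension holds it flat. Give it one to two hours in a humidified incubator, then add warm medium slowly from the edge and leave it alone overnight.

Curling tissue also pulls itself free. Remove the stria and Reissner's membrane, cut the coil into two or three pieces, and place each hair cells up. Try to position them only once, because dragging strips the coating.

Before topping up, rock a dish gently under the microscope. If whole pieces slide, suspect the coating, whereas lifting ends point to the dissection. If Cell-Tak still fails, use a thin collagen or Matrigel coat, or tuck the ends under fine glass fibers anchored with Sylgard.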